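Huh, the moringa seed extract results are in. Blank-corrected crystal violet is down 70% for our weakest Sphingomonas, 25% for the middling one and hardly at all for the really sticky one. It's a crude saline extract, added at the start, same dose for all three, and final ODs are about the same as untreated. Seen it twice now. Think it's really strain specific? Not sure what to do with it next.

It could be, but check your blank first. Protein can leave more stain in sterile wells than in cultures, so if you subtracted extract-only wells, you may have created an apparent drop that looks largest in the weakest strain. Otherwise, my bet is that weaker biofilms are simply easier to inhibit, since the effect tracks stickiness and you've only tried one dose. Similar final ODs argue against growth inhibition, although moringa seed proteins are good flocculants, so cells may be clumping instead of attaching.

1. Plot the raw crystal violet readings, since a 70% drop near the blank can be tiny. Use sterile medium plus saline as the blank for all cultures, and report extract-only wells separately. If the drop remains, oversubtraction isn't the cause. If it vanishes, check attached cells by microscopy or counts before claiming inhibition.
2. Run a twofold dilution series on all three strains, going up to four or eight times your dose, with matched saline and sterile extract controls. If the sticky strain responds at higher doses, the difference is one of sensitivity.
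3. Look for clumps under the microscope and run growth curves, since final OD can hide a lag.
4. Stain the sticky strain earlier, when its biomass matches the weak one's. If it still resists across doses, real strain specificity becomes more convincing, and more isolates are worth testing.

If the drop survives reanalysis, do the dose series and check for clumping on the same plate. Freeze single-use aliquots so the extract stays consistent, then confirm with a second batch. If the effect holds, test both sides of a 3 kDa spin filter to see whether the activity follows the proteins or the small molecules.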